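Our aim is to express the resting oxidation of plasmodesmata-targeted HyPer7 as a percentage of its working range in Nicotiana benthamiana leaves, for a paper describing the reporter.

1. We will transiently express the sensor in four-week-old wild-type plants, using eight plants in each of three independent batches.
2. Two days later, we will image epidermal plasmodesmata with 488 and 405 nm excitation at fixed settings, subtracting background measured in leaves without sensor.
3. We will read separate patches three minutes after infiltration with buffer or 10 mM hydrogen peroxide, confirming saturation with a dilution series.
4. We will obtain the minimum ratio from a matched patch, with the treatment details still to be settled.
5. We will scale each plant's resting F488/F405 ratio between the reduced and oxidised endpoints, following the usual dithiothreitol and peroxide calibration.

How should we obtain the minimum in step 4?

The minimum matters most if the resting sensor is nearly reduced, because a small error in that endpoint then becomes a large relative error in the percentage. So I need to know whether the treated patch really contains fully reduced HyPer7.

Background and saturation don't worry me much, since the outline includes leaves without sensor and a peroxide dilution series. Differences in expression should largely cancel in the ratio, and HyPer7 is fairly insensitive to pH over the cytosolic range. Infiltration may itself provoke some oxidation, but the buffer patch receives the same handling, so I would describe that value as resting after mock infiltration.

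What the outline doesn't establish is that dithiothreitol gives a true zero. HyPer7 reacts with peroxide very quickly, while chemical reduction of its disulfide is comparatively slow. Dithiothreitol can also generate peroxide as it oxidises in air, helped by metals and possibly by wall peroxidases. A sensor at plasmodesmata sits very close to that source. Still, a possible source of peroxide matters only if it can compete with a large excess of reductant and the cell's own scavenging. I would take that seriously in a mutant or treated plant with disturbed redox balance, where the response to dithiothreitol might differ from normal. Your outline uses only wild-type leaves, with no such manipulation. Nor does it require an absolute chemical zero, since the stated aim is to place the resting signal within a working range defined by two treatments.

The standard method is therefore appropriate. For step 4, infiltrate a matched patch on each plant with freshly prepared 10 mM dithiothreitol in the control buffer, and measure F488/F405 three minutes later at the fixed settings. The buffer patch, read at the same delay, will show whether the ratio has dropped as expected. Use the dithiothreitol reading as zero and the saturating peroxide reading as 100 percent, and state those definitions with the result.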